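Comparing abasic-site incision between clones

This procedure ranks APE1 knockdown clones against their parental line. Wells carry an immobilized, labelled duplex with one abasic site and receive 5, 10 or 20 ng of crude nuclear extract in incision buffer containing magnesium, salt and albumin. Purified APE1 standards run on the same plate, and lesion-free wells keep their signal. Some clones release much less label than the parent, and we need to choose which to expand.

Dismissing the low readings as interference would discard good knockdowns. Extract proteins can mask immobilized DNA above roughly 0.5 µg per well without competitor DNA, but these incision reactions contain at most 20 ng.

1. Keep the normal buffer, because competitor is unnecessary at these loads.
2. Read activities from the APE1 curve, avoiding its plateau, where precision is poor.
3. Compare activity per nanogram over the proportional range, so that loading does not affect the ranking.
4. Expand the least active clones, since their reduced incision can be taken at face value.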